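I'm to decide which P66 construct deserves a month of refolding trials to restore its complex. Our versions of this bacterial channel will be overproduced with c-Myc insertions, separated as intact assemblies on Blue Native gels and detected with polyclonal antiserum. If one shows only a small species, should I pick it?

A quick pick could have me repairing something that already assembles. In overproduced, Myc-tagged P66, antiserum overlooks one mutant's full-size complex that anti-Myc reveals, while anti-Myc overlooks a different mutant. I can't yet tell whether ours are affected.

After confirming membrane delivery and solubility, I'll probe duplicate native blots with the two antibodies, including equally expressed untagged wild type and a P66-free strain. Channel activity gets its own assay. I'll commit the month only if both antibodies show smaller forms alone while wild type assembles fully.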